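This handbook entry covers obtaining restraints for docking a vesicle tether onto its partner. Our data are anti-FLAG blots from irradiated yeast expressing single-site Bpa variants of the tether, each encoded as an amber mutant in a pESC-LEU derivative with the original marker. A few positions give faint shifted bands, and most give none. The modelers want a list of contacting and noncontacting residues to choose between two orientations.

The original pESC-LEU marker brings along a leucine tRNA gene reported to sharply lower Bpa incorporation. Blank lanes could therefore conceal contacts and favor the wrong orientation.

1. Withhold the negative calls, because protein lacking Bpa cannot cross-link. Keep shifts that require both Bpa and light as provisional contacts.
2. Find the tRNA gene by sequence, because maps may omit it. It begins 463 nucleotides before the LEU2 start codon.
3. Excise its HpaI–SfoI segment from the parent and religate, since both ends are blunt. If either enzyme cuts elsewhere, use inverse PCR, preserving the LEU2 promoter.
4. Confirm the junction and growth without leucine before remaking the mutants, because each inherits this backbone.
5. Blot cultures grown with and without 0.5 mM Bpa to expose background readthrough.
6. Cross-link a known contact on old and repaired backbones. This validates the assay and measures an effect supported only by qualitative evidence.
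7. Repeat the scan before exporting restraints. Give remaining negatives little weight, because Bpa reaches only about 3 angstroms.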